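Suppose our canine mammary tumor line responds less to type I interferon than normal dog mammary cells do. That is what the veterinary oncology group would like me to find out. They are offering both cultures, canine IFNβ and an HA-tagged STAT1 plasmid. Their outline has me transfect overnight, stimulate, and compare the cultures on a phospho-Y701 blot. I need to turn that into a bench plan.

The result I'd have most trouble interpreting is two equal bands. They might mean equal signaling, but overexpressed STAT1 can be phosphorylated without interferon treatment, even in the absence of IFNAR1, and that can cover up a real defect.

I have no grounds to say dog cells will do this. The effect comes from one mouse fibroblast setting, on blots that weren't quantified, and STAT1-GFP is a good reporter in human U3A and Huh-7 replicon cells. The reason for the contrast is unresolved, so I have to look for myself.

My best move is to leave the plasmid out. I'll confirm that our antibodies recognize canine STAT1, treat both untransfected cultures with or without IFNβ for an hour, and probe for phospho-Y701 and total protein. The total matters because a tumor line with less STAT1 would give a weaker phospho band even with intact upstream signaling.

If the group needs the tagged version, I'll try it first in the normal cells, having confirmed that they respond. I'll compare no DNA, control plasmid and HA-STAT1, each resting and stimulated, with the same two antibodies. I'll also run that set in an IFNAR1-knockout derivative if we can obtain one. A resting knockout band seen only with HA-STAT1 would show phosphorylation that doesn't need the receptor, though knowing that won't make it go away.

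A faint resting band and clear induction would let me proceed. With a heavy resting band and little induction, I'd reduce the DNA until expression approaches the native amount, or move to weak inducible expression.

Can I be certain that would work? No, it is a sensible first attempt with no demonstrated success behind it. I'll rerun the panel after any adjustment and keep HA-STAT1 only if it passes. Otherwise, the group gets its answer from endogenous STAT1.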